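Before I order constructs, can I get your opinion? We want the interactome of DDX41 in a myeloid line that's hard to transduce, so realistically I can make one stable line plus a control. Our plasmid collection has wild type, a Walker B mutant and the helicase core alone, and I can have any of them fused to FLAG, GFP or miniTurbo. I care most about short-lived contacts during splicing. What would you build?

I'd build full-length wild-type DDX41 fused to miniTurbo, with nuclear-localised miniTurbo in the same vector as the control. Proximity labelling records brief encounters that FLAG or GFP pull-downs lose, and the helicase core lacks flanking regions that contribute to localisation and partner binding.

Put miniTurbo on the C terminus, away from the N-terminal localisation signal, with a flexible linker and a FLAG epitope so that the same line also serves for IP. Use a single doxycycline-inducible lentiviral vector with a sortable marker, keeping it compact to protect titre. Concentrated virus and spinfection should help, and I'd sort a pool rather than pick clones.

Before committing, test both tag orientations transiently in 293T cells for nuclear localisation and labelling. In your line, induce to near endogenous levels and match the control's overall biotinylation. Start with 50 to 100 µM biotin for 15 to 60 minutes, using four replicates. RPMI contains biotin, so switch to biotin-free medium with dialysed serum during induction to lower background.

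The Walker B mutant isn't a guaranteed trap, since such mutants can lose partners even while clamping RNA. It may also be toxic and distort splicing, so I'd save it for transient follow-up beside wild type. For FLAG IPs, try stalling wild type at lysis with 1 mM EDTA and no magnesium or ATP, since hydrolysis needs magnesium. Also analyse magnesium buffer with and without ATP or AMP-PNP, because chelation may disturb spliceosomes, and nucleotide can recruit some partners while displacing others.

You can get another comparison without another line by briefly adding pladienolide B, which should reduce labelling of neighbours that depend on ongoing spliceosome assembly.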